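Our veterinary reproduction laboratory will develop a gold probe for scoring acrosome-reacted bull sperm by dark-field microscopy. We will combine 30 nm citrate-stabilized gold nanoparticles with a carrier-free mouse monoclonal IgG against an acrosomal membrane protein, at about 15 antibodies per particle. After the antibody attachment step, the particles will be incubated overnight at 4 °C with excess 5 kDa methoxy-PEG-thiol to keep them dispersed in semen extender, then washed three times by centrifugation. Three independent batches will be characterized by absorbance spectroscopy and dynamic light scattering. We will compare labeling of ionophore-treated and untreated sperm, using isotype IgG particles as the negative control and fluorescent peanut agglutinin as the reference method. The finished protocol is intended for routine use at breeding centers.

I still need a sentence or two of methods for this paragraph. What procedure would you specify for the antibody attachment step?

The attachment has to survive the step that follows it, which is a night in excess PEG-thiol. The customary method for citrate gold is to adsorb IgG passively at mildly alkaline pH, and that works well when the particles are then blocked with albumin. Thiols, however, bind gold strongly and can displace adsorbed protein, although results differ between laboratories on how much antibody, if any, is lost to PEG-thiol. With only about 15 antibodies per particle, some of them facing the wrong way, partial loss could matter, and the surrounding 5 kDa PEG may obstruct those that remain.

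The proposed characterization could easily miss this. A particle that has exchanged antibody for PEG would still show a narrow absorbance peak and an increased hydrodynamic size. The isotype particles would be reassuringly negative. Peanut agglutinin would expose poor labeling but would not explain it, and variable antibody loss would be a serious weakness in a protocol meant for breeding centers.

Anchoring the antibody through its own sulfur-bearing linker should largely remove that risk. The antibody is carrier-free, so no albumin will compete for an amine-reactive reagent. Modifying lysines can impair antigen binding, but a low linker ratio makes that less likely. Coupling through the Fc glycans would improve orientation, although the added oxidation step seems unnecessary for scoring cells as positive or negative. A linker as long as the surrounding PEG should keep the antibody exposed. I am fairly confident in this choice, though the quantities below are starting values.

I would write, "Antibody will be exchanged into 100 mM sodium bicarbonate, pH 8.5, reacted overnight at 4 °C with a fivefold molar excess of 5 kDa orthopyridyl disulfide PEG succinimidyl valerate, and transferred into dilute, low-salt buffer by 50 kDa ultrafiltration to remove free linker. The modified antibody will be incubated with the gold at about 15 molecules per particle for two hours at room temperature, anchoring it through gold-sulfur bonds before methoxy-PEG-thiol is added."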